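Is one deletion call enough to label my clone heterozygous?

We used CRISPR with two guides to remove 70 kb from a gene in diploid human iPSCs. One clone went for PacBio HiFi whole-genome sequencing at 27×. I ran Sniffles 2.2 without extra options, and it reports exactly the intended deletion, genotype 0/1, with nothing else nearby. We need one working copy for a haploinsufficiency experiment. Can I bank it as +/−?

Not until you have seen the depth. The coverage test Sniffles applies above 50 kb also operates on HiFi reads, and it can reject a bigger deletion on your supposedly intact allele. Graph 2 × binned depth / diploid baseline for several megabases around the target. Everything outside your edit should sit near two copies. Then repeat the calling with `--long-del-coverage 1.5`, which may restore a lost deletion, and require junction reads plus a matching dip. Take a sustained rise seriously even without a call, as retuning and realigning may never recover a large gain. Meanwhile, label the clone "undetermined".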